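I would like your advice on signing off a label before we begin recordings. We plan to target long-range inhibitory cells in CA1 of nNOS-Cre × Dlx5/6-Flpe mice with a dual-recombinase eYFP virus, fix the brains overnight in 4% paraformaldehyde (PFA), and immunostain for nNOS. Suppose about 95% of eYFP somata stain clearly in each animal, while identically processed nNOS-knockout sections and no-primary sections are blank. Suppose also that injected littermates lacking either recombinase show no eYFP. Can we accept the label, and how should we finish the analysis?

Yes, accept it and keep your protocol.

Fixation becomes a concern when overlap is low. After about two days of immersion in 4% PFA, only around a third of these labeled neurons show somatic nNOS, whereas about three quarters do after less than 24 hours in 1% PFA. Someone facing poor overlap after a long fix should repeat the stain on lightly fixed tissue and examine dendrites before blaming the targeting.

In your case, nearly every soma would already be positive. Lost signal makes expressing cells look negative, so it cannot create a falsely high overlap. Whether an overnight 4% fix loses any signal is unsettled, but your conclusion holds either way. At most, better detection could add the remaining 5%. Your blank knockout sections address the separate question of whether the antibody is binding something else.

Finish the analysis in the ordinary way.

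1. Sample sections at regular intervals through the labeled region of each mouse. Select cells in the eYFP channel before viewing nNOS, so that bright staining does not steer your choice.
2. Set the positivity threshold from the control sections, imaged with the same settings, and apply it throughout.
3. Use confocal optical sections to confirm that the signal lies inside each labeled soma and does not belong to a neighbor.
4. Divide double-positive somata by all eYFP somata examined for each animal. Report those values and their spread, treating the mouse as the replicate.
5. Describe the remaining cells as having no detectable somatic nNOS. The stain alone does not tell you whether they are off target.
6. Show the knockout, no-primary and missing-recombinase controls, and state the fixative concentration, fixation time and antibody dilution.

There is no reason to spend more mice on a different fixative. Record the label as validated for nNOS expression and start your recordings.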